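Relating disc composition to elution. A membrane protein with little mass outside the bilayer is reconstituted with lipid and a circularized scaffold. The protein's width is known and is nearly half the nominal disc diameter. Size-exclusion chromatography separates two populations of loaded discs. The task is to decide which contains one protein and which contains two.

The scaffold is a closed ring, so protein and lipid share a limited area. Assuming that more protein makes a bigger particle overlooks this constraint.

For disc diameter D in nanometers, the bilayer spans about D − 2, giving area A = π(D − 2)²/4. A protein of width w occupies P = πw²/4, including any pore. With n copies, each leaflet retains A − nP. Two leaflets therefore hold N = 2(A − nP)/a lipids, where a ≈ 0.6 nm².

Each added copy consequently removes 2P/a lipids, about 65 for a width of 5 nm. When nw reaches D − 2, the ring must also become oval. An oval encloses less area than a circle of equal perimeter, so still more lipid is lost.

The two-copy particle can thus be more compact, even co-eluting with one-copy discs from a shorter scaffold. If the fit is tight and the lipid loss large, provisionally assign two copies to the later peak.

This explanation is inferred, and experimental support is narrow. Test it by counting copies in cryo-EM class averages of each peak, and by calibrated densitometry, where n is twice the protein-to-scaffold molar ratio.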